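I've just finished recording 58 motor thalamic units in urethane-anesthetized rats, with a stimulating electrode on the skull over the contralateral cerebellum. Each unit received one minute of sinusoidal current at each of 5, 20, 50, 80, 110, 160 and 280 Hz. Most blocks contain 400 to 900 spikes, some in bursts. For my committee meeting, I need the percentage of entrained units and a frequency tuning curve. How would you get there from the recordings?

Expect many units to fire at two phases roughly 180° apart, especially in your 80 and 110 Hz blocks, where entrainment may well be strongest. Ordinary vector averaging hides this: balanced peaks cancel, and even a 2:1 split leaves only a third of the score.

Remove the artifact with a running cycle-averaged template, and confirm that spikes remain detectable at both current extremes. Then convert spike times to stimulus phases θ and view every block's histogram.

Give each block two phase-locking values, PLV1 = |mean(exp(iθ))| and PLV2 = |mean(exp(2iθ))|. Base your percentage on whichever is greater, using the conservative criterion 4.2/√N for N spikes. That means 0.21 for 400 spikes and 0.14 for 900. Since your units burst and each is tested seven times, rerun the procedure with made-up periods unrelated to the stimulus or its harmonics to see how often units pass by accident.

Show your committee both tuning curves, plus the share of responders with PLV2 above PLV1, which are the bimodal ones. Keep the curves separate, because a peak must be half as wide to score equally on PLV2.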